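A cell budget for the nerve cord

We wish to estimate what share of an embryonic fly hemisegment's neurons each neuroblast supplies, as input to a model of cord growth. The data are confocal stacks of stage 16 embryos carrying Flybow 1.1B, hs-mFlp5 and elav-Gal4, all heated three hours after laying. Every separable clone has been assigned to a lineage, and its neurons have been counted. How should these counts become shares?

The usual calculation divides each lineage's mean clone size by the sum of those means, which wrongly assumes that every lineage is represented and whole.

Consider how a clone arises. Heat supplies recombinase temporarily, and switching appears to occur once the neuroblast delaminates, often after it first divides. A neuroblast delaminating long after the pulse therefore seldom switches, and its lineage may vanish from the denominator.

If a neuroblast switches after k divisions, each yielding two surviving neurons, a lineage of N neurons gives a clone of about N − 2k. Even k = 1 removes a fifth of a ten-neuron lineage.

Delaying the pulse captures late neuroblasts but increases k for early ones. Hence two separate cohorts are required, with shocks at stages 5–8 for early lineages and stage 11 for late ones.

Compare each lineage's clones with DiI references to establish which cells are missing, and only then calculate its share as N/ΣN. Use DiI counts wherever N remains uncertain. Because the switching time is inferred, do not simply add two to every count.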